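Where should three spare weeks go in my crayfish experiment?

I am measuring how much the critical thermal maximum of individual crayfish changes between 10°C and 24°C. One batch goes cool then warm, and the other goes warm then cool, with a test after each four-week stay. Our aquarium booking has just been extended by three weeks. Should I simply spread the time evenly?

Give it to the animals moving from warm to cool, making that stay seven weeks. Tolerance gained through warm living and heat testing can outlast a month of cold, while earlier cold seems not to affect warm scores. That shrinks the apparent change in just one batch, so averaging batches only halves the error. Alternatively, start everyone cool.

The evidence is from killifish, and seven weeks is a reasoned guess, so compare batches at each temperature with confidence intervals. If they differ only at 10°C, estimate the mean change from first tests alone.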